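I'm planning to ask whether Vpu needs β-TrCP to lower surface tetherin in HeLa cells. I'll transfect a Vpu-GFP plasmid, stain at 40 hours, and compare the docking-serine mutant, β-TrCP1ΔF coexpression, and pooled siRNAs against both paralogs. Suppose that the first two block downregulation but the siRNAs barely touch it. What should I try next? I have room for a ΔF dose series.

Your methods fall into two groups. Two obstruct a docking site, which can exclude every protein that uses it. The third singles out one partner but leaves some of it behind, and the remainder may be enough.

So the mutant and ΔF could make you credit β-TrCP wrongly, while the siRNAs could make you dismiss it wrongly. A dose series would only cover the same Vpu motif more thoroughly. You would have shown that activity needs the motif and "persists after knockdown", and no more.

Go next to a knockout of both paralogs, with receptor add-back. Findings on Vpu are mixed: its activity can survive siRNA, yet knockout can remove nearly all that the motif contributes. Nobody knows why, so your HeLa cells need their own answer. While making the lines, measure both knockdowns and check that Vpu-driven degradation of cotransfected CD4 fails under them, though even that wouldn't prove independence for tetherin.

In parental, knockout and add-back cells, run GFP alone, wild-type Vpu and the mutant, and express staining relative to that line's GFP control. If wild type still outperforms the mutant without β-TrCP, the motif has a ligase-independent role. If its activity drops to the mutant's and add-back rescues it, the motif-dependent activity needs the ligase.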